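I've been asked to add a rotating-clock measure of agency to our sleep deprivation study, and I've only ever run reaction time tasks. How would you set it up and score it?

I'd use the standard intentional binding task, in which a keypress and its tone seem closer together in time. PsychoPy works well, and it takes about 30 minutes.

- Show a hand rotating every 2,560 ms from a random position. Stop it 1 to 2 seconds after the event, then have people click where it was.
- Run two baseline blocks, judging a silent keypress or a randomly timed tone alone.
- Run two operant blocks, where pressing triggers a tone (1 kHz, 100 ms) after 250 ms. People judge the press in one and the tone in the other.
- Give five practice and 40 scored trials per block. Ask for spontaneous presses after one rotation, without aiming at a position.

Score each error as reported minus actual time, wrapped to within ±1,280 ms. Drop errors beyond three robust SDs unless they fall near the other event, then subtract each baseline mean from its operant mean. Expect presses roughly 10 to 30 ms later and tones 40 to 100 ms earlier, and analyse them separately.

Sleep loss causes lapses that can distort binding, so report variability and exclusions, and include a vigilance test. Reporting the wrong event on 4% of trials mimics about 10 ms of binding per event. Before calling shifts perceptual, compare a wrong-event mixture with no-binding and causal-inference models of each person's trials, and plan to show results with and without people the mixture fits best.

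Train people while rested, match time of day, and counterbalance session and block order. If time is short, run just the two tone blocks, plus the keypress baseline for modelling.

Before piloting, measure the real press-to-sound delay with a microphone, using wired headphones.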